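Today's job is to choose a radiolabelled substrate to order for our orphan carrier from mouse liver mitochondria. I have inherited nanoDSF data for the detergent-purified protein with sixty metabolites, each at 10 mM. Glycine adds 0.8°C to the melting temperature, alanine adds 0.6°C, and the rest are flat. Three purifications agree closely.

Normally I would order the best stabilizer, but that assumes stabilization means recognition. At just 10 mM, these two amino acids can nonspecifically add about 0.5–1°C. Their resemblance, the agreement between purifications and the flat remainder cannot exclude that.

Before ordering, I will melt the oxoglutarate, phosphate and ADP/ATP carriers alongside ours in matched conditions, with each hit at 10 and 50 mM, subtracting each protein's own baseline. Only a shift clearly exceeding theirs justifies buying the label. Otherwise, I need more metabolites to screen.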